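An embryologist seeing paired patches of cxcr4b staining in a young zebrafish brain would naturally take them for the habenulae, two structures whose precursors express that gene. At 28 hours, though, the patches are mainly neurons of the neighbouring pineal. A mutant lacking the precursors can therefore look normal.

An immunologist might likewise count every cell glowing with the red reporter mpeg1:mCherry as a macrophage. At larval zebrafish tail wounds, some neutrophils, a different immune cell, glow too and swell the count. Each observer has credited one population with a signal that two produce.

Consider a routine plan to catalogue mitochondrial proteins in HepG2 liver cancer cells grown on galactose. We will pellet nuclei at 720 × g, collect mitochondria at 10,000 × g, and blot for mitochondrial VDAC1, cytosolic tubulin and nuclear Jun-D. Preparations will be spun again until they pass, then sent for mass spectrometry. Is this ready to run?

The nuclear test rests on a single identifier, which will overstate its target wherever something else carries it. Nuclei are the intended target here, like the habenulae or macrophages, and mitochondria are the unsuspected second carrier. Clean preparations would seem contaminated, and each extra spin would lose material while leaving the band.

The plan needs a different marker. Jun-D and c-Jun are known to occupy mitochondria as well as nuclei in HepG2 cells, so neither can demonstrate nuclear carryover. Use the chromosome-packaging protein histone H3, loading 15–20 µg of every fraction equally. Because H3 is small, keep the dye front on the gel and use a 0.2 µm membrane. Send a preparation onward when VDAC1 is enriched, tubulin is faint and H3 is at most barely visible on a long exposure, provided that H3 is strong in the nuclear lane.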